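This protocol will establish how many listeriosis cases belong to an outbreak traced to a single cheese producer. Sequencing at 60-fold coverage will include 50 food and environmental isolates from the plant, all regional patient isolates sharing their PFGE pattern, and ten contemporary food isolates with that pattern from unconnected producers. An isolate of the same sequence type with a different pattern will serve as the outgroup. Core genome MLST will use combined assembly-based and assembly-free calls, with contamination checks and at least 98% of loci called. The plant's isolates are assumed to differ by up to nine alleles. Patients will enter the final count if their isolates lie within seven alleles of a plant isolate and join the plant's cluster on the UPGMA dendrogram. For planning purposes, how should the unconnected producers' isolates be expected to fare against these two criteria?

At 60-fold coverage, with two calling methods and contamination checks, I expect very few false allele differences. Missing up to 2% of loci could hide an occasional difference, but would hardly make a distant isolate look close. The distances should be real, so the question is how far apart isolates from unconnected producers ought to be.

Listeria's core genome changes slowly, on the order of one allele every few years to one a year along a lineage. Two lineages can therefore remain within seven alleles for several years, or even a decade or more, after separating. Ingredients, equipment and animals move in days or weeks. A strain has ample time to settle in several businesses with no present connection before its descendants become distinguishable. The ten comparison isolates were also chosen for sharing the PFGE pattern, which enriches for such relatives, although one pattern can cover isolates dozens of alleles apart.

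The plant's own spread of nine alleles suggests a population whose common ancestor is years old and may predate its arrival there. An outside isolate needs to be within seven of just one of fifty plant isolates, so it could qualify while lying farther from most of them. Would the dendrogram then reject it? UPGMA uses the same allele distances, so an isolate that close will often join the cluster too. The outgroup may sit well apart, but that says nothing about separation among isolates sharing the pattern.

If outside isolates pass, patients infected by other foods could pass as well, and the count would overstate the producer's outbreak. Even one match among ten would show that the criteria are not specific to the plant.

I would plan for some of the unconnected isolates to meet both criteria. I cannot predict how many, and all ten could fail if this pattern is diverse locally. I will score them before classifying patients, and require exposure evidence before treating a genomic match as a confirmed outbreak case.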